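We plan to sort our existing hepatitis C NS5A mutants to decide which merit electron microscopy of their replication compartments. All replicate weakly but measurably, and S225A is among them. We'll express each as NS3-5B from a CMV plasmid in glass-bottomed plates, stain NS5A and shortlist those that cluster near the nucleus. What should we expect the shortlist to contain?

You are selecting in a setting where the process of interest isn't running. Such a substitute removes differences in rate, but it may also remove conditions that produce a defect, or introduce others of its own.

With plasmids standing in for replicons, your list could err in both directions. S225A clusters during replication and from a T7 plasmid, yet reportedly looks normal from CMV, so you might discard it. That report is thinly documented, and nobody knows why the systems differ. Other mutants cluster under T7 expression and look normal in replicons. Given these mixed results among labs, I can't predict your list, and you should check it.

Base the selection on replicating cells, imaged at 72 to 96 hours, including mutants that look normal from the plasmid. To avoid selecting for mere weakness, put wild type and preferably two similarly impaired domain II mutants alongside. Match them by luciferase relative to its four-hour value and by viral protein. Shortlist mutants whose distribution differs while their matched controls resemble wild type, and record a normal plasmid image only as no detectable difference in that expression system.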